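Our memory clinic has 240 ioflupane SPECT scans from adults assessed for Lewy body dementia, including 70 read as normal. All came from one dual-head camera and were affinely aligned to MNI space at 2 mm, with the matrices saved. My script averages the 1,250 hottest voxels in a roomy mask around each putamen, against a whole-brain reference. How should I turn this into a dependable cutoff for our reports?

First, give each patient their own voxel count, N = round(1250 × DET^0.6), where DET is the volume magnification applied by the alignment. The striatum grows only as about the 0.4 power of intracranial volume, whereas alignment rescales everything according to head size. Aligned striatal volume therefore varies as DET^0.6. Your present script reads only the hottest core in small heads, which can make a diseased putamen look normal, and it biases large heads downward.

Implement it in this order.

1. Calculate DET = |det(A[:3,:3])|, with A taking native millimeters to template millimeters. Strip out voxel-size scaling, and invert any matrix saved the other way around.
2. Confirm that smaller heads have larger DET. Values should center near 1.4 and span roughly 0.9 to 2.0, because the MNI template is large.
3. Calculate N. A DET of 1.4 gives about 1,530 voxels and a DET of 2.0 about 1,895. Each mask must comfortably exceed your largest count.
4. On each side, divide the mean of the N hottest voxels by reference uptake and subtract one. Classify on the lower side.
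5. Derive the cutoff from these new values. Normal ratios will drop by around a tenth, so an old threshold would overcall disease.
6. In your 70 normal scans, regress both old and new ratios on DET. The positive relationship should weaken, though some will remain. Check that the normal distribution also tightens and separates better from reduced scans.

With a large normal collection from your camera, you could instead subtract μ × (DET − mean DET) from the original ratios, taking the slope μ and the mean from those normals. Scaling the count spares you that fit.

Expect a modest diagnostic gain, possibly with slightly lower specificity. Validation is limited, and the exponent describes the whole striatum in older adults, so it may undercorrect the putamen. Do not transfer the formula directly to nonlinear warps, native-space measurements or tight anatomical masks.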